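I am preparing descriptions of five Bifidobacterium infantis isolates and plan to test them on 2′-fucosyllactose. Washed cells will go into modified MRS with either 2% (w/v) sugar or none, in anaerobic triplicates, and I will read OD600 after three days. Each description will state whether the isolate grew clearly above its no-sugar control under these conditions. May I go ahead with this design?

A lone, ample dose of substrate makes me pause, because feeding a process more can eventually get less out of it. On this sugar, final biomass can crest well below 2%, and a culture given the full amount may reach only a little over half its best density. Someone assigning grades could then call a strong grower moderate.

For that mistake to arise, though, the height of the plateau has to be used as a score. Your descriptions will say only whether there was clear growth above the control. A utilizer at half its best yield still stands well clear of a culture with no sugar, and the customary screen is suited to that question.

So yes, go ahead at 2%. Compare each isolate with its own control, and report the outcome with the conditions, as you intended.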